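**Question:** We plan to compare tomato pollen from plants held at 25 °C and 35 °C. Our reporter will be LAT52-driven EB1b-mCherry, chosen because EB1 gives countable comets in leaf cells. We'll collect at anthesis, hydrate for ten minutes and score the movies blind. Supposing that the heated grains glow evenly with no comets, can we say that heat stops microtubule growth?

**Best answer:** You would be interpreting a blank from a detector whose credentials come from a different tissue. Localisation depends on the host cell as well as the fusion, so an even glow can mean either that the target is gone or that the label isn't reporting it. Leaf comets don't establish that grains can show comets. If your 25 °C grains were blank too, blaming heat would be baseless, and any real injury would be hidden.

In Arabidopsis pollen, EB1a and EB1b fusions can stay cytoplasmic, while EB1c can enter the vegetative nucleus. Tagged tubulins can also miss arrays in grains. Nobody has established why, reports conflict, and tomato may differ, so first look for comets in unheated grains and stain both groups with anti-β-tubulin.

If the controls have stained arrays but no comets, try LAT52::mCherry-MBD. This N-terminally tagged MAP4 binding domain can label Arabidopsis grains and tubes without harming fertility at moderate expression. It marks filament lengths, so score arrays instead of comets. Before heating anything, verify normal germination and agreement with wild-type tomato staining.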